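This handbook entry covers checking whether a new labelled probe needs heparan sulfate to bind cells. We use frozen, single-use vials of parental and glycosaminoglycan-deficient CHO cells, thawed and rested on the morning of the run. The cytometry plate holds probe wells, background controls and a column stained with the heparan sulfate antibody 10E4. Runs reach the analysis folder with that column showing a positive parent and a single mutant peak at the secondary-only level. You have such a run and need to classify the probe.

Most people would begin by comparing probe fluorescence between the two lines, and for these runs that is correct.

1. File the 10E4 histograms with your result. A mutant control fails when cells producing heparan sulfate have multiplied within it, which low passage does not prevent. Your cells were uniformly negative on the assay plate itself, so no subcloning or correction for mixing is needed.

2. Gate on live single cells, because dead cells and clumps can give misleadingly bright signals.

3. Subtract each line's unstained median from its probe median, because the lines may differ in autofluorescence. Confirm that the parental signal exceeds the background controls, since two blanks would also match.

4. Subtract the corrected mutant value from the corrected parental value. This estimates glycosaminoglycan-dependent binding, with no hidden positive cells to shrink the gap.

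5. If both lines bind equally, record the probe as independent of heparan sulfate under the run conditions. Use that wording because the antibody does not report on other glycosaminoglycans, sialylated glycans or sulfated lipids.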